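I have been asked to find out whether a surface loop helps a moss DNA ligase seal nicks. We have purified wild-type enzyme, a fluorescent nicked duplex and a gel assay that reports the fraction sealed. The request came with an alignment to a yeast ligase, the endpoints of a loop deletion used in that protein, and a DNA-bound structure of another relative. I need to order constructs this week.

The usual move is to copy the yeast deletion and blame any lost activity on the loop, but those endpoints might also remove an ordered hinge residue that positions DNA. Losing that one contact could make the whole loop look essential. A binding assay would not protect me, since DNA can bind normally yet sit badly for catalysis.

So I will map both endpoints onto the DNA-bound structure and mark nearby contacts. My main deletion will remove only the disordered, variable interior, sparing every marked residue. I will also order the copied deletion, an add-back restoring only the suspect boundary residue, and an alanine substitution of each suspect in intact ligase. If no suspect emerges, I will shorten the deletion from each end separately.

I will titrate everything over a thousandfold range and compare the amounts giving equal sealing. An active interior deletion and add-back, alongside an impaired point mutant, would implicate the hinge. A folded but impaired interior deletion would suggest that the body contributes. Either conclusion will cover only this nick-sealing assay.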